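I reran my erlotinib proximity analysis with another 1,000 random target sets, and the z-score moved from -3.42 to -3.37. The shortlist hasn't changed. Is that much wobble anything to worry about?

No, that is ordinary sampling noise, and you can go ahead with your shortlist. Your observed distance is fixed, but the mean and standard deviation of the null distribution are estimated from random sets, so they shift slightly with each draw. With 1,000 sets and a roughly normal null, a z-score near -3.4 has a standard error of about 0.08. Your change of 0.05 sits comfortably within that, and both runs say that erlotinib's targets are much closer to your gene set than expected under your null.

For the final analysis, I'd fix and record the seed and report the score as about -3.4, along with the number of randomizations and the interactome version. If you saved both sets of random distances and used the same settings, you can pool them for a slightly better estimate. Going to 10,000 sets would reduce the error to about 0.03, which is mainly worthwhile for candidates sitting right at your cutoff.

More sets also help if you want an empirical p-value, because 1,000 cannot resolve values below about 0.001. Count the random sets with a distance at least as small as the observed one, add one, and divide by the total number of sets plus one, so you never report a p-value of zero.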